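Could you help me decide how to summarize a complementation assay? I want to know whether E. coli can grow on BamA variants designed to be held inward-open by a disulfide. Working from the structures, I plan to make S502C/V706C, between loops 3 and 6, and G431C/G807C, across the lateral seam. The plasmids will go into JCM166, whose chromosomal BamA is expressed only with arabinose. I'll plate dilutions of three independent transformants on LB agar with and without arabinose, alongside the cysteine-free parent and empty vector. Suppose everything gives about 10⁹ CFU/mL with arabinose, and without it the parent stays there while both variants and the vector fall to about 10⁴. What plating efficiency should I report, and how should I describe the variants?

The useful comparison is each strain's count without arabinose divided by its own count with arabinose. That gives about 1 for the parent and 10⁴/10⁹, or 10⁻⁵, for both variants and the vector.

It is tempting to read the surviving colonies as weak complementation, but the vector produces just as many without any plasmid-borne BamA. They are most likely escapers that express the chromosomal copy without arabinose. Activity would have to lift a variant clearly above that background to count, and neither does. Equal counts with arabinose also argue against strong dominant toxicity or unequal inocula.

The other question is why they fail. The oxidizing periplasm should favour disulfides between well-placed cysteines, so locking is a reasonable explanation. However, substitutions that impair folding or abundance, particularly at the two glycines, would give the same plates. This leaves the growth result intact and only limits the mechanistic claim. Growth of the single-cysteine mutants, rescue by a reductant such as TCEP, and reducing versus nonreducing immunoblots would test it.

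I would report a plating efficiency of about 10⁻⁵ for each variant, indistinguishable from empty vector, against about 1 for the cysteine-free parent, noting that 10⁻⁵ is the assay's background. Describe them as double-cysteine variants designed to hold BamA inward-open that fail to complement BamA depletion on LB agar.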